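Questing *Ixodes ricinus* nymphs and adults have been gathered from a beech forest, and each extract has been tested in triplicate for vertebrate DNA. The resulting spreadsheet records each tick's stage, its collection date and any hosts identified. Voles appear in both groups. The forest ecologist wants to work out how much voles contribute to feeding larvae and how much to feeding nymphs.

Start with feeding history. A questing nymph has fed once, so vole detections divided by all host detections in nymphs estimates the larval share, L. Count each host once per tick.

An adult has fed twice. Larval remnants can survive both molts, and either meal can be missed. A single host therefore has no assignable stage, while two can both be real, given clean controls and no cross-hybridization. Label adult detections "larval or nymphal meal, stage unresolved."

Let f be the larval fraction of those detections and N the vole share of nymphal meals. With comparable cohorts and detectability, the vole share in adults is

A ≈ fL + (1 − f)N,

so

N ≈ (A − fL)/(1 − f).

Reading A as N amounts to assuming f is zero, yet it can be around half in laboratory-fed adults. Vary f widely, discard values giving negative shares, and keep only conclusions that survive throughout.

That rough half is no field correction factor. Evidence is slight and laboratories differ, so check your inference against nymphs collected from animals.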